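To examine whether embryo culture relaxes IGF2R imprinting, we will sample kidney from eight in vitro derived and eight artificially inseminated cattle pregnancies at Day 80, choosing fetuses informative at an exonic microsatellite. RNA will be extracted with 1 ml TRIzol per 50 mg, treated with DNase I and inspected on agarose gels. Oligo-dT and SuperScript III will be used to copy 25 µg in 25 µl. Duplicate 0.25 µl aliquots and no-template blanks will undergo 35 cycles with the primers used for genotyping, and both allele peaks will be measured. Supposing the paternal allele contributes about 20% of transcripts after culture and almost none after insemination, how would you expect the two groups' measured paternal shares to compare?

Your genotyping primers will also amplify genomic DNA, which carries both alleles equally, and no-template blanks cannot reveal that contamination. The question is whether enough could survive to compete with the cDNA. To make a silent paternal allele read as 20%, genomic DNA would have to supply 40% of the amplifiable templates. Each PCR receives the equivalent of 250 ng of RNA, and IGF2R is well expressed in fetal kidney, so a rough estimate is tens to hundreds of thousands of cDNA copies. Even 1% DNA carryover would be only about 800 allele copies before DNase treatment, and far fewer afterwards. A no-RT aliquot would confirm this cheaply, but it is unlikely to alter the comparison.

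The reverse transcription is heavily loaded, since 25 µg is about five times the usual upper input for SuperScript III. That may reduce the yield per microgram, but both alleles should suffer equally, and plenty of templates should remain to avoid random allele dropout.

Stutter could matter in fetuses whose paternal allele is one repeat shorter than the maternal, because maternal slippage products then fall on the paternal peak. With a dinucleotide repeat, this could give an apparent paternal share of roughly 10% or more in those animals. It depends on genotype rather than treatment, and your genotyping traces will show which fetuses are affected and help you correct them.

I would expect the culture group to show a clearly higher paternal share, around 20%, against zero to a few percent after insemination, once any overlapping stutter is allowed for. The measured difference should be a fair reflection of the relaxed imprinting you have supposed.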